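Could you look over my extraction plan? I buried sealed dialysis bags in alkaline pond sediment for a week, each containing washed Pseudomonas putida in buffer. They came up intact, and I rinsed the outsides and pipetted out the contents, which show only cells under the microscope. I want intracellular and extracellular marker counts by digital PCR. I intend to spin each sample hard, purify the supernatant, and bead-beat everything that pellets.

Go ahead and bead-beat the whole pellet, purifying the supernatant without lysis. Separating cells beforehand matters when sediment enters the bead tube, where even a normal load can lose more DNA than its attached cells add. Your bags kept the sediment outside, so there is nothing to remove, and further washing would only sacrifice cells. Run your usual blanks and inhibition dilutions. If you later extract the surrounding mud, check recovery with and without solids using whole-cell spikes, because outcomes vary among materials and laboratories.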